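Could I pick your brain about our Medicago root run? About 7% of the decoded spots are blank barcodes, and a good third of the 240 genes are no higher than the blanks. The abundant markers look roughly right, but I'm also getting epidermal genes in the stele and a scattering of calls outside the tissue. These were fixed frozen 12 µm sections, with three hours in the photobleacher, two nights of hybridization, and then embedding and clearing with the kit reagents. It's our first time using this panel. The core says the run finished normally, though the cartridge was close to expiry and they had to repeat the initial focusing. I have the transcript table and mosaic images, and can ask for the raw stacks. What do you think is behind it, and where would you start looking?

My best bet is that residual root autofluorescence is being decoded as transcripts, swamping weaker genes and producing the misplaced calls. Start by plotting blanks and misplaced epidermal calls over the mosaics, comparing counts per barcode inside and outside the root.

- If both follow walls and xylem, it's autofluorescence. Try ethanol extraction and 6 to 12 hours of bleaching before hybridization, comparing background before and after at matched settings. Recheck before staining on the run day, and bleach for another 3 hours if it's high. Go by background and distinct DAPI nuclei, since walls can stay visible even in well digested sections. Lignified xylem may still need masking.
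- If blanks are diffuse and true counts and polyT are weak, suspect degraded RNA or poor probe access. Check the block's DV200, ideally above 60%, and if it's good, try mild wall digestion.
- If errors cluster by field or show doubled nuclei, suspect gel lifting or poor focus, which would fit the refocusing. Dry sections longer to improve adhesion.
- If outside calls are mostly abundant genes near the root edge, RNA has probably leaked. Improve fixation with vacuum infiltration.

Request raw stacks for a few good and bad fields now, before they're deleted. I'd only blame the cartridge if spots fade across rounds everywhere.

Stricter filtering may rescue the abundant markers, but treat genes at blank level as undetermined. Before another full run, test two markers by smFISH or HCR. Clean signal on low background would point toward the panel or the run itself.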